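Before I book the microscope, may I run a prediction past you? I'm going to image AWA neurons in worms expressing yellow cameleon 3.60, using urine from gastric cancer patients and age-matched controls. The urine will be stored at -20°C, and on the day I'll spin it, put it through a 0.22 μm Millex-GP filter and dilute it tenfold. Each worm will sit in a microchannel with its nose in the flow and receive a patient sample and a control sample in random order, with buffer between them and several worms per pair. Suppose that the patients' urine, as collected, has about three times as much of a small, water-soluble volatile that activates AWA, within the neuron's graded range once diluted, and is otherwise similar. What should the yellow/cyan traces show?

You should see the yellow/cyan ratio rise when urine reaches the nose, with a larger rise on average for the patient sample than for its paired control. AWA responds to odour onset with an increase in calcium, which increases FRET in the cameleon, so yellow goes up as cyan goes down. The ratio should then return towards baseline as the neuron adapts and buffer returns.

I did wonder whether spinning and filtering could strip out the odorant, but that would need it to be bound to particles or to stick strongly to the membrane. A small, water-soluble molecule stays in the supernatant and passes readily through a low-binding polyethersulfone filter like the Millex-GP. A little may evaporate during handling, but both samples should lose a similar fraction, leaving the roughly threefold difference intact.

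Since the diluted concentrations lie in AWA's graded range, that difference will show in the peak height, although the response needn't be three times as large. Random ordering keeps adaptation from favouring either sample, and comparing within each worm handles differences between animals. I'd go ahead and book the microscope.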